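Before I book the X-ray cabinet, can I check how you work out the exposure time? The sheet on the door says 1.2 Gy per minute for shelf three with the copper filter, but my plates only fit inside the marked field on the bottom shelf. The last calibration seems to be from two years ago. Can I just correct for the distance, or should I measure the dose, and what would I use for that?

I'd measure it. Exposure time is just the dose divided by the dose rate, so 2 Gy at 1.2 Gy per minute takes 100 seconds, but that rate only applies to shelf three, and calibration is usually repeated annually.

For an estimate, multiply 1.2 by the square of the old distance divided by the new, measuring from the tube's focal spot. For example, going from 40 to 60 cm gives 0.53 Gy per minute, or 3 minutes 45 seconds for 2 Gy. That will do for booking or a rough pilot, but it misses scatter from the cabinet floor and any drift in output.

To get a reliable number:

1. Ask the cabinet manager or a radiotherapy physicist for a Farmer-type ionization chamber and electrometer calibrated for your beam energy. Survey meters and personal badges aren't suitable.
2. Warm up the tube, and use the copper filter with the kV and mA you'll use for cells.
3. Put the chamber as close to cell height as possible in a mock setup with your usual plate, medium volume and support.
4. Average three one-minute readings. Have the physicist help correct for temperature and pressure and convert to dose to water.
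5. Compare one-minute and two-minute exposures to reveal any timer offset from the tube ramping up.
6. Check the outermost well positions, aiming for within about 5% of the center. If they fall short, use the inner wells or fewer plates.

If you can't borrow a chamber, use Gafchromic EBT3 or EBT4 film under a filled plate, which also maps uniformity. It needs calibrating against known doses at a similar energy and scanning after a consistent delay, usually 24 hours. Mail-in alanine dosimeters are an option if there's no local help.

Check the logbook first in case someone has recently measured the bottom shelf, and confirm the filter is in before every run.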